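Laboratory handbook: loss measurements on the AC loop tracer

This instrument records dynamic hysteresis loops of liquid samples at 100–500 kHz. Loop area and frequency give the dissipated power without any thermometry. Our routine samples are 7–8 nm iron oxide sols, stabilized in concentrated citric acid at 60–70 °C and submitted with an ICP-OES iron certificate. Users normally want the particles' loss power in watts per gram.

The customary practice is to normalize to the certificate, but this can understate the particles' performance about twofold. Warm citric acid leaves dissolved iron and ultrasmall fragments, which ICP detects but which add almost nothing to loop area.

1. Seal a known volume of the submitted sol and record a static curve to 5 T at 250 K. Use the final fluid, because etching varies by batch.
2. Subtract the holder and water, then extrapolate the high-field line to zero field to obtain m₀. This removes the paramagnetic contribution.
3. Calculate c = m₀/(σ × aliquot volume), using σ ≈ 50 A·m²/kg. Small cores are less magnetic than bulk oxide, so bulk values undercount their mass.
4. Divide the loop-derived power by c times the volume in the tracer, in grams. This is the essential step, since it assigns the losses to the material responsible.
5. Calculate F = 0.70c/(certificate iron concentration) as a check. If a citrate-free reference is far from one, recheck σ and calibration.
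6. Record σ, its uncertainty, F, amplitude and frequency so that results can be compared.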